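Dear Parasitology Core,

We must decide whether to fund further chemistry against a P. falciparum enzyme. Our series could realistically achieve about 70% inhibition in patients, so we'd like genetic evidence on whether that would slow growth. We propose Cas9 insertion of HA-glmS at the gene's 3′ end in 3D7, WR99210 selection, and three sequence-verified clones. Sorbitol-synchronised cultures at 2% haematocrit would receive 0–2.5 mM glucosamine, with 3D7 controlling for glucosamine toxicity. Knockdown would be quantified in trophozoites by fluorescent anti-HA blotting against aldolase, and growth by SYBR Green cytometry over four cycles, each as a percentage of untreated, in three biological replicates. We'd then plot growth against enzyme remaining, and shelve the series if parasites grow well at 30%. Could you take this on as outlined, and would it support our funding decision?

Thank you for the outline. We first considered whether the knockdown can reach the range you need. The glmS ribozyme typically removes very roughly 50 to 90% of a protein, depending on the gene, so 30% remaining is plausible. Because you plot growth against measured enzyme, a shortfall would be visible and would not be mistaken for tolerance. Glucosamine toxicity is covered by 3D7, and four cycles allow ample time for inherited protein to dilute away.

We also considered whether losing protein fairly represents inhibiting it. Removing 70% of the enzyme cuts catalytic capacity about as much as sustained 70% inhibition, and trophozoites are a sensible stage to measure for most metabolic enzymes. But is 30% of untreated also 30% of normal? That holds only if insertion leaves expression unchanged, and the cassette alters both the protein's tail and the transcript's 3′ end. If expression falls, good growth still argues for shelving, although a defect would flatter your series. If it rises, say threefold, your 30% is 90% of normal, and good growth says almost nothing. We cannot predict which applies at this locus, and anti-HA cannot tell us because 3D7 has no tag.

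We will take this on with one addition: targeted mass spectrometry of the enzyme in stage-matched 3D7 and all three clones, with and without glucosamine, in three replicates. Apply your shelving rule only at 30% of the parental level.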